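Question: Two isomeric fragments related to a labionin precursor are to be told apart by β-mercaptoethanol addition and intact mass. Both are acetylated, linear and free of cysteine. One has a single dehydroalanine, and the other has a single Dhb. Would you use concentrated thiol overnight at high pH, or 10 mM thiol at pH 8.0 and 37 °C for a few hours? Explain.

Model answer: The assignment relies on two groups keeping their usual order of reactivity, which is unsafe if one is held in an unusual geometry. Dhb beside the central residue of labionin, for instance, adds thiol readily under mild conditions, probably because the ring distorts it, and can pass for dehydroalanine.

These fragments are open chains, so the textbook difference applies. Dehydroalanine accepts thiols readily, whereas the extra methyl group makes Dhb a poor acceptor, with little or no reaction expected in five hours of mild treatment. Forcing conditions could label both and erase the distinction.

Choose the second method. Incubate each fragment at about 10 µM with 10 mM β-mercaptoethanol, and assign dehydroalanine to the one that readily gains 78.01 Da.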